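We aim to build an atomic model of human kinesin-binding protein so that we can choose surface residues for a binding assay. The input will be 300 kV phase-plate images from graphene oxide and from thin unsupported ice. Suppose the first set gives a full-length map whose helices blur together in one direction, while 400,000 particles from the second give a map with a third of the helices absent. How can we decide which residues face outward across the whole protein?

Each particle image supplies one central slice of the molecule's Fourier transform, perpendicular to its viewing direction. Placing helices, and hence judging which residues are exposed, requires slices in many directions from particles with the same structure.

On graphene oxide, this protein is nearly always intact, but its slices cluster. Adding more of the same views leaves the gaps open, and a model built into that blur could misplace the residues you want.

In unsupported ice, the data are a mixture. If a fraction f is intact, an ideally aligned average is approximately

density = shared part + f × remaining part.

For this protein, f is about 0.2. The remaining part therefore appears at only a fifth of full strength, and selecting the biggest classes weakens it further. Yet a stack of 400,000 could hold roughly 0.2 × 400,000 = 80,000 intact particles before selection losses. Their orientations are broad and complement those on graphene oxide.

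That breadth also makes each complete view rare. Spread evenly over 40 views, for illustration, they would number 2,000 per view, only 0.5% of the stack. They need room to form their own classes, which leads to the procedure.

1. Start from all the unsupported particles and remove the dominant partial classes.
2. Repeat 2D classification with more classes.
3. Keep sharp, complete averages regardless of population, judging completeness against the graphene oxide classes.
4. Combine the intact particles from both preparations and refine.
5. Verify that directional resolution improves and the formerly absent helices remain distinct.

If numbers fall short, add untilted thin-ice data from holey gold at 0.3 mg/ml. If directions remain empty, test a 30–35° tilt, accepting some loss of signal. Build the model into the merged map, and choose residues from the regions where it supports a confident fit.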